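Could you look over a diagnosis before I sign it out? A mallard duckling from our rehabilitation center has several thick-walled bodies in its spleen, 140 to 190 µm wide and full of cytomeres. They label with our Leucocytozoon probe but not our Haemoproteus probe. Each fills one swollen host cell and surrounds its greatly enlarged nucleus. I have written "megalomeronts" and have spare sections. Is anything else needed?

Your diagnosis can stand. Large, walled Leucocytozoon structures are doubtful when no central body can be found, because small meronts packed into a blood vessel can give the same outline. That situation calls for actin staining and a search for vascular anatomy. However, the enlarged nucleus you describe is the central body, and finding it within a single parasitized cell establishes the stage. Photograph a level that shows the nucleus, record each diameter, describe any tissue reaction, and sign the case out as splenic megalomeronts. You can save the spare sections.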